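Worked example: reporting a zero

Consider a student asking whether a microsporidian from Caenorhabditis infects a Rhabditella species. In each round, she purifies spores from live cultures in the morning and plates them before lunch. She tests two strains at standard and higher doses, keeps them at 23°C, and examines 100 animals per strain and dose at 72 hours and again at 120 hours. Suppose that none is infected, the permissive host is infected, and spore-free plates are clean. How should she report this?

A negative needs repeating when the spores have been stored at −80°C, because they may fail in a marginal host while still infecting the control. Here they went from purification to plate in one morning, so that concern does not apply. She should report the result in the usual way, as no infection detected, stating the strains, doses, temperature, scoring times and spore age. For each sample of 100 animals, the 95% upper bound on the infected fraction is about 3/100, or 3%, for the inoculum used.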